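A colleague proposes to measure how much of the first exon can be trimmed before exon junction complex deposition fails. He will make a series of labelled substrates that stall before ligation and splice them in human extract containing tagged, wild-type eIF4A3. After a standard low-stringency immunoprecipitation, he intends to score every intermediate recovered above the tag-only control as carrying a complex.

The buffer needs changing. Under mild conditions eIF4A3 recovers stalled RNA even without a deposition site, so exons that are too short can score positive. If, as seems likely, spliceosomal proteins hold the bait there, those bands merely report association with the spliceosome. Adding 1% Empigen BB removes this signal, while deposited complexes survive without UV crosslinking.

He should use Empigen throughout binding and washing, omit crosslinking, and confirm that a 15-nucleotide first exon falls to background. He should then set the length limit from detergent-resistant recovery alone.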